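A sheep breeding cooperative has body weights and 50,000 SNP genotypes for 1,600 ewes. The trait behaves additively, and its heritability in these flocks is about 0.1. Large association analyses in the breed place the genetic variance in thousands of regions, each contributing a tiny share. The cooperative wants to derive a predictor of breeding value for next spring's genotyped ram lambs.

Each record sums allele effects and noise: y = μ + Za + e, with Z holding centred genotypes. Giving all effects equal variance makes breeding values covary according to G = ZZ′/Σ2p(1−p), where p is allele frequency. This yields GBLUP:

ĝ = G(lambs, ewes)[G(ewes, ewes) + λI]⁻¹(y − μ), with λ = (1−h²)/h² = 9.

With about 50 causal loci, equal variances would waste information, and a tuned random forest could win, especially with few, noisy records. Here thousands of regions contribute, so trees have nothing to concentrate on. Use GBLUP as usual.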